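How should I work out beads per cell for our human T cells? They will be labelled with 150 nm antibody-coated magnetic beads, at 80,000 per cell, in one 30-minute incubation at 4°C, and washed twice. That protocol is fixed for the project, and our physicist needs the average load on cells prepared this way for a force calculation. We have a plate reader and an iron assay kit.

A count taken after one exposure to a reagent can mislead, since binding may stall when its most reactive fraction is spent. That is possibly why cells incubated once with nanobeads can stop at around half their capacity.

It only becomes an error, though, if the count is presented as a maximum. Your physicist needs what the cells actually carry after a fixed protocol, and vacant surface contributes no magnetic force.

Label once, exactly as planned. Count the washed cells and run the iron assay against standards made from known numbers of beads mixed with the same number of unlabelled cells. Divide beads by cells, average over independent preparations, and pass on that figure with the dose and incubation time.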